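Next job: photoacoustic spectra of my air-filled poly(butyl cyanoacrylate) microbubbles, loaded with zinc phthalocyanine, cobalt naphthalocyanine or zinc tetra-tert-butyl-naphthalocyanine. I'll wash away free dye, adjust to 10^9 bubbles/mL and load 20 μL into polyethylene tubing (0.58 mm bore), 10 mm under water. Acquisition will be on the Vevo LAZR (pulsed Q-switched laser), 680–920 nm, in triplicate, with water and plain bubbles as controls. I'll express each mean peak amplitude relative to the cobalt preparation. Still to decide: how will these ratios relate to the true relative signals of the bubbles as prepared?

If the ratios proved wrong despite clean water and plain-bubble controls, the fault would probably involve light absorption, since neither control contains dye. Repeated pulses could bleach a dye or heat and rupture its shell, depressing later wavelengths and penalizing the least stable preparation.

That would require substantial, unequal loss within a few sweeps. Phthalocyanines and naphthalocyanines are generally robust enough for such brief exposure, particularly when embedded in polymer, where aggregation favours release of energy as heat. The zinc dyes are more photochemically active than the cobalt one, but the illumination is unfocused, and thin shells cool completely between pulses. A differential loss of roughly 10% would only disturb a near tie. Serious fading is unlikely and would appear as a steady decline across successive sweeps of one filling.

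A second hidden step is the escape of sound from the tube. At 10^9 bubbles/mL, the suspension can attenuate its own signal appreciably. However, matched counts, shell polymer and geometry make this largely a shared factor that cancels in the ratios. Markedly different size distributions would be needed to overturn a clear ranking, and nothing given suggests them.

The ratios should therefore be a fair measure of the relative signals of the bubbles as prepared, at this concentration and within 680–920 nm. They include differences in dye loading, so they are not efficiencies per molecule. Zinc phthalocyanine absorbs most strongly near 670 nm, so its value should be reported as the maximum within the scanned range.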